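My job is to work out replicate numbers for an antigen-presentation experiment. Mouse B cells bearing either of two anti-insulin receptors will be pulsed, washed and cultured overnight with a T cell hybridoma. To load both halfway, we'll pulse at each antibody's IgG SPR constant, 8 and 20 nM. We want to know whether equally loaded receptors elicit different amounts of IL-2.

The comparison rests on an equality that we've calculated from another form of the molecule. Any error in such a conversion is systematic, so extra replicates just make the wrong answer more convincing.

Here, soluble affinities are setting doses for membrane receptors. With insulin, they can misjudge loading badly enough to reverse two clones, even at matched receptor density. That's unexplained and thinly documented, so I can't predict our pair. If either retains more than calculated, though, I'd mistake extra cargo for better processing.

The doses have to come from the B cells themselves. I'll match surface immunoglobulin using a Fab, titrate unlabeled insulin from 0.1 nM to saturation, wash quickly on a timer, and detect with a noncompeting antibody. Each pulse will be the concentration giving half the background-subtracted maximum. I'll also measure loss of labeled insulin in excess competitor, since equal loading needn't mean equal retention, and then estimate replicates from a pilot at those doses.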